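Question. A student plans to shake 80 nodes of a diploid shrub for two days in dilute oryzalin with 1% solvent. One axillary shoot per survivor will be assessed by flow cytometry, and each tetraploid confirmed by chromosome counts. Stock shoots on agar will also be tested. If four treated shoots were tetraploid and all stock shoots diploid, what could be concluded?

Model answer. Dividing diploid cells might be mistaken for tetraploid ones in cytometry, but the chromosome counts exclude that.

The real weakness is that the comparison removes the agent and its application together, so any effect of application is assigned to the agent. Similarly, an enzyme tethered tightly to an unstable protein seems to preserve it by catalysis, although a dead enzyme preserves it too. Here, solvent and shaking accompany the drug as the tether accompanies the enzyme, so 5% may exaggerate or wholly invent oryzalin's effect.

Tetraploids were recovered, but the drug cannot be said to have worked or failed. In at least one shrub, agitation with solvent alone gives occasional tetraploid and mixoploid axillary shoots. The student needs 80 concurrent solvent-only nodes, shaken and subcultured alike and screened for ploidy as well as survival, and must show a significantly higher yield with oryzalin.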